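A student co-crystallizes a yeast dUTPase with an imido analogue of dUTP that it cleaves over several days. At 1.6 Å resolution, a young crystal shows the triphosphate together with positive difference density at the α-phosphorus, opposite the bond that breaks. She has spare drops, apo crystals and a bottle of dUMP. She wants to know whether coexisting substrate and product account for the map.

Which crystals should supply her product model?

She should use the spare co-crystals, aged without extra analogue until omit density shows only a monophosphate.

Why might soaking dUMP mislead her?

Added product can settle into a relaxed orientation that misses the peak, falsely suggesting an intermediate. Product made in the lattice can hold its new oxygen on the attack axis, even with no visible metal or leaving group.

How can she check this, given that the evidence covers just one enzyme?

She should overlay both product structures and see which puts oxygen in the peak.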